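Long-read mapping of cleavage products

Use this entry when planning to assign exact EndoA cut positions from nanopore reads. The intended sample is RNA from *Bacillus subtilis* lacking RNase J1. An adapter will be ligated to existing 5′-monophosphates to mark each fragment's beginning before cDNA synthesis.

Most people would call the adapter junction the cut, but ligation misses EndoA's 5′-hydroxyl ends. In this mutant, monophosphate sequencing peaks lie two nucleotides downstream, sometimes more, and nanopore libraries relying on that ligation risk the same error.

1. Run Rend-seq (end-enriched RNA sequencing), because it recovers the original ends.
2. Repeat it, with dephosphorylation, in cells lacking PNPase, RNase R, RNase PH and YhaM, because the upstream fragment's 3′ end stays at the cut.
3. Record where the ends meet, since variable offsets make subtracting two unreliable.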